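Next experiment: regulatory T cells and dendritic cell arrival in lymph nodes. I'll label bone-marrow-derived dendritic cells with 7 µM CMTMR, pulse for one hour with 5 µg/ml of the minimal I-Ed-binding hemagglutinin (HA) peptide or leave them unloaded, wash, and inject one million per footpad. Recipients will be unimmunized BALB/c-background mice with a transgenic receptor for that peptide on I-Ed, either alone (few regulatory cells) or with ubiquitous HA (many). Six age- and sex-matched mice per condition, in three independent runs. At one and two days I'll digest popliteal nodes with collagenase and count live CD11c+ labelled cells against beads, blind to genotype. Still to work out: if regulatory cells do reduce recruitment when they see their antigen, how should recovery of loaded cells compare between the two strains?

Let's start with the numbers. From a million injected cells, we might recover roughly 0.1 to 2%, or 1,000 to 20,000 per node, mostly arriving over the first two days. That is enough to count, and CMTMR should last well in cells that barely divide. Our peptide pulse is roughly 3 to 4 µM, ample for loading, and although complexes will decay, enough should remain over this window to trigger transgenic cells.

Could the cells arrive and then be killed? Some CD8 cells can carry this receptor, and even a few thousand would rival the dendritic cells in number. But the receptor sees peptide on class II, where CD8 gives no coreceptor help, and the minimal peptide isn't designed to supply a class I epitope. The mice are also unimmunized. Naive cells need roughly two to three days after meeting antigen to become good killers, whereas our first count comes only hours after most early arrivals. Cells exposed to lifelong HA are more likely to be tolerant than armed. To fake the result, killing would have to remove a substantial share of arrivals, preferentially in the HA strain, which is unlikely, especially on day 1.

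What about unloaded cells picking up host HA? They could acquire some, but probably display much less than after a micromolar pulse. That might narrow the loaded versus unloaded contrast in HA mice, without reversing our prediction.

So if regulatory cells reduce recruitment on seeing antigen, we should recover fewer loaded cells from the HA-expressing, Treg-rich mice than from the receptor-only mice, probably on day 1 and with a clearer gap by day 2. Unloaded recovery should be much more similar between strains. We can run this as planned, comparing absolute counts and the loaded-to-unloaded ratio in each strain, which should be lower in the Treg-rich mice.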